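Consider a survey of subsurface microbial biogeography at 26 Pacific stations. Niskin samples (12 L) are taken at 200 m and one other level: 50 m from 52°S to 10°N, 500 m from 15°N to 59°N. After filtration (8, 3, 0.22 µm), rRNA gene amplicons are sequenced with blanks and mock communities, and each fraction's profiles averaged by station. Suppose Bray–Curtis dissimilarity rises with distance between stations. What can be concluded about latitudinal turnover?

Let's follow what goes into each station's profile. The bottles, filters and PCR are the same throughout, so their biases are unlikely to create a geographic trend. Averaging does something extra, though. From 52°S to 10°N we blend 200 m water with 50 m water, while from 15°N northwards we blend it with 500 m water.

How much does that matter? At 50 m we generally have a sunlit community with phototrophs and surface heterotrophs. At 500 m we have a dark community rich in ammonia-oxidising archaea and deep bacterial lineages. That contrast commonly matches or exceeds differences across thousands of kilometres at one depth, and it affects half of every average. Nearby stations mostly share a depth scheme, whereas the most distant pairs always differ. We would therefore see Bray–Curtis dissimilarity rise with distance even with no latitudinal turnover, and blanks and mocks would look fine.

We cannot infer latitudinal turnover from these averages, because depth is confounded with latitude and probably creates a step between 10°N and 15°N. We should redo the analysis for each fraction using only the 200 m samples from all 26 stations, then examine 50 m and 500 m separately within their own ranges. A trend persisting at 200 m would support real geographic turnover.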